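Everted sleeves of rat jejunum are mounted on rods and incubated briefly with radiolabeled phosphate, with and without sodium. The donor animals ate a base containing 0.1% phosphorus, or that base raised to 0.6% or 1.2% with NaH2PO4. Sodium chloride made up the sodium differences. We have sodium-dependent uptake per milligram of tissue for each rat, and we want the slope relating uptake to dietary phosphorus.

Begin with what each dose contains. Adding 1.1% phosphorus means adding 11 g per kilogram, or 355 mmol. About 80% of dihydrogen phosphate gives up a proton at blood pH, yielding roughly 280 mmol of acid.

Suppose uptake changes by aP + bH, where P is added phosphate and H is added acid. Since H = 0.8P in every diet, the fitted slope is a + 0.8b. Neither extra doses nor sodium chloride can separate these terms, and the slope could even have the opposite sign to a. Sleeves inherit this ambiguity just as vesicles do.

To separate them, vary phosphate at constant food pH. The buffer relation gives dibasic/monobasic = 10^(pH − pKa), so the dibasic fraction is 1/(1 + 10^(pKa − pH)). With pKa near 7, pH 7.2 requires about 60% dibasic salt by moles. Adjust all diets, base included, to equal slurry pH, balance cations, and check urine pH and blood bicarbonate for remaining acid differences.

Evidence on b is sparse and inconsistent. Check it by running an unblended diet alongside, and attribute a rise to phosphate only if the blend also produces it.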